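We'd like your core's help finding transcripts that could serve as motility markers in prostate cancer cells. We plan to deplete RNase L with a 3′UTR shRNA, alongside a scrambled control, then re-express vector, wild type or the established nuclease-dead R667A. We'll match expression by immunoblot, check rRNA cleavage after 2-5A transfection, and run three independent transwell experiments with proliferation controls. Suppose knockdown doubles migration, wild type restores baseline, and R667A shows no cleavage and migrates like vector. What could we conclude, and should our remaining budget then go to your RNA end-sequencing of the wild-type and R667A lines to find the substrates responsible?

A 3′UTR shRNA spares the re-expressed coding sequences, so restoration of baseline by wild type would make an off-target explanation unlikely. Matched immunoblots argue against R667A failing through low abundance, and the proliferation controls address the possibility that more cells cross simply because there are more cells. But is cleavage the only thing R667A has lost? RNase L also binds other proteins, and a substitution could alter its shape or contacts without changing the band on a blot. If those contacts restrain migration, you would get exactly the results you describe, with no responsible substrates for us to find.

Nothing in the design chooses between these readings, and another active-site mutant might share the defect. The enzyme needs 2-5A bound to a separate domain, however, so blocking that step would be a more independent test. There is limited empirical evidence that this matters: the activator-contact mutant Y312A can lack detectable cleavage yet suppress migration where R667A does not. The reason for the difference is unsettled.

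You could conclude that RNase L restrains migration, with the role of cleavage still open. Before paying us to sequence, put Y312A through your three transwell experiments at matched expression, and use your rRNA assay to check it for residual activity. Rescue without cleavage would argue against a substrate search. If it too fails, sequencing becomes defensible, although the catalytic requirement would remain unproven.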